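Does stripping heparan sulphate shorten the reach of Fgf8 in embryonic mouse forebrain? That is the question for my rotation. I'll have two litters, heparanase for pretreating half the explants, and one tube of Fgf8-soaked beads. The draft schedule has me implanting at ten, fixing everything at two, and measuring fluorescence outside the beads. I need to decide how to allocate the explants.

I shouldn't spend them all on four hours. By then treated beads have only about half their signal while controls are undiminished, so I'd be comparing different sources. The treated gradient, almost gone at that point, actually exceeds control at one hour.

I'll split both groups across one, two and four hours, stain together, and measure a thin outer band of each bead, less background, at one unsaturated exposure. Depleted times I'll report as confounding source with tissue. My answer will come from times when beads agree within explant scatter.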